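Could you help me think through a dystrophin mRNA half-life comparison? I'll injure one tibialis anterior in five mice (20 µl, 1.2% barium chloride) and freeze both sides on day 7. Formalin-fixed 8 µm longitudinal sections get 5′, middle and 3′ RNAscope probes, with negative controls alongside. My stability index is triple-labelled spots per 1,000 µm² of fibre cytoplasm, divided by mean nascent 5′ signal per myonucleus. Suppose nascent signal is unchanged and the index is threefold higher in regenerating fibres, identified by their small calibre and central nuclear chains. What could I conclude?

Let's write down what sets the number of spots. At steady state, mature transcripts per unit of cytoplasm equal nuclei per unit of cytoplasm, times output per nucleus, times mean lifetime. Our index divides by a proxy for output per nucleus. What remains is lifetime multiplied by nuclear density, so it compares stability only if nuclear density matches.

Now we draw the two fibres. The uninjured one is wide, with scattered peripheral nuclei. The day 7 fibre is narrow, with a chain of closely packed nuclei. How different must they be to explain our result? As a rough example, shrinking diameter from 50 to 30 µm cuts cytoplasm per unit length almost threefold. With the same nuclei per length, the same output and the same half-life, we get nearly our whole effect, and extra nuclei would push it further. Equal section thickness doesn't help, because we are still measuring concentration. We have even selected the fibres by the features that produce this bias.

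We also need to question steady state. These fibres are only days old and still growing, and dystrophin takes about 16 hours to transcribe. Mature message may lag behind transcription, and nascent 5′ signal tracks output only if elongation and completion rates are similar. The size of those effects is less certain, but they limit even a corrected index.

So we can conclude that regenerating fibres have about three times the concentration of full-length dystrophin mRNA, with similar nascent signal per nucleus. We can't conclude that its half-life is longer, because nuclear density could plausibly explain all of it. We should calculate mature spots per myonucleus, then divide by nascent signal per myonucleus, using cross-sections or 3D counts so that central chains aren't oversampled. I'd expect the threefold difference to shrink greatly or vanish. Any remainder would need a direct decay measurement, such as a labelled-uridine pulse-chase.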